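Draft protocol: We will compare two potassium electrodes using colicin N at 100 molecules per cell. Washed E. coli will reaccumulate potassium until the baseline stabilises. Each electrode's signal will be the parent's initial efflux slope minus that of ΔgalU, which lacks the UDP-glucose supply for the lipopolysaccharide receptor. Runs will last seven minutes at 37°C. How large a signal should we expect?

Comments: Potassium depletion during washing is the obvious concern, but the reloading step covers it.

Less obviously, the blank is a weakened system assumed to be inert, and weak activity can produce a large output. In neural tracing, cells that should exclude a tracer get labelled, probably because a trace of entry receptor admits it.

Here, leftover glucose-bearing lipopolysaccharide probably admits the colicin. Subtraction will cancel most of the real signal, making two good electrodes look insensitive.

Expect a small difference, because the supply mutant ΔgalU responds almost like its parent. It is the transferase mutants, ΔwaaG and ΔwaaF, that give no efflux.

1. Substitute ΔwaaF as the blank.
2. Avoid selecting alternatives by growth, which can exaggerate or conceal an efflux response.
3. On each electrode, confirm in three independent runs that treated ΔwaaF matches untreated ΔwaaF.
4. Correct for untreated drift, then compare slopes.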